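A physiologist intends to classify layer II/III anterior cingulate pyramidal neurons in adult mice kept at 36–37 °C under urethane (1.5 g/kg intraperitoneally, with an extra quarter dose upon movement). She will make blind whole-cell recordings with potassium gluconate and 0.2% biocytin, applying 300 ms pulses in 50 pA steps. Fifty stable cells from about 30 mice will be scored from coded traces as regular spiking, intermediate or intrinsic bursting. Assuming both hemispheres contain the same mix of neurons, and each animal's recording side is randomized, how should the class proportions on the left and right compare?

Let's start with the same mix of neurons on each side and ask what could make our two samples differ. Blind patching favors cells that are large and easy to seal, while urethane and dialysis with gluconate can alter bursting. Those effects could move our proportions away from those in an awake mouse, but we use the same solution, pulses and scoring rules on both sides. To create an asymmetry, they would have to act differently on the left and right, and nothing here suggests that they do.

Would anesthetic depth really cancel? Some animals get an extra quarter dose, and some cells are recorded later than others, so their tendency to burst could vary. We would need those animals to be concentrated on one side, along with a large effect on classification. Randomizing the side breaks any systematic link, leaving only chance imbalance, and coded traces keep borderline calls from favoring a hemisphere.

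Randomization wouldn't remove a difference in the approach itself. The cingulate lies against the midline, so a pipette held at a fixed angle could reach different layers on the two sides. That would have to misplace a substantial share of cells, for example into layer V, to change the mix appreciably. With mirrored coordinates this is unlikely, and the biocytin fills let us check layer, hemisphere and pyramidal shape.

We should therefore expect the same proportions of regular spiking, intermediate and intrinsic bursting cells on both sides, apart from sampling variation. With about 25 cells per side, the standard error of the difference for a common class is roughly 14 percentage points, and slightly more if cells from one mouse resemble each other. Gaps of 10 to 20 points would be unremarkable, and would not by themselves indicate lateralization.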